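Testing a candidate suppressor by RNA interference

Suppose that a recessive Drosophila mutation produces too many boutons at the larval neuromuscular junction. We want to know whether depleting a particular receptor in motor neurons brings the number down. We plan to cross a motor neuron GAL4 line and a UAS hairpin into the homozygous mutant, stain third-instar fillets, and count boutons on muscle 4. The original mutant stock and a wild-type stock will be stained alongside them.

The experimental larvae differ from the original mutant by both the hairpin and the driver chromosome. A driver chromosome can modify a mutant phenotype on its own, so a suppression test needs the same precaution as a rescue test. If the driver added boutons and the knockdown removed a similar number, a real suppressor would appear to do nothing.

Build the baseline from homozygous mutants carrying one copy of the very same driver chromosome and no hairpin. Any reporter in the knockdown larvae must be in these larvae too. The comparison then holds whatever the reason for a driver effect. Match the groups for stage, and stain and image them identically.

Call the mean count D in these driver-only mutants, R in the knockdown mutants and W in wild type. Report D − R with its confidence interval, and give the fraction suppressed as (D − R)/(D − W). Include mutants with the hairpin alone to detect leaky knockdown. Partial suppression might remove only boutons that the driver added, so describe it as suppression in the driver-carrying mutant, and decide whether to pursue the receptor from D − R.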